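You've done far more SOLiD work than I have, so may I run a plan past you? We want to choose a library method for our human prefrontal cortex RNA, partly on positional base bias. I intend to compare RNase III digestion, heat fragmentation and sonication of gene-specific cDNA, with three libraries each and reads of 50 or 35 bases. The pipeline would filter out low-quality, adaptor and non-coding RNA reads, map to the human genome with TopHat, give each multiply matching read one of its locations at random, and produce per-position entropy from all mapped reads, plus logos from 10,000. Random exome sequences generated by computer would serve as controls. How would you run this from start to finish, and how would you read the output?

Each read begins where a fragment was cut and ligated, so cleavage and ligation preferences appear in the bases around its start. I'd filter as planned, map in colour space with a TopHat version using Bowtie 1, and take bases from the alignments, since directly translating colours propagates errors. Could random placement of multiple matches distort things? Those locations match because their sequences are nearly identical, so whichever you pick contributes essentially the same bases. Keep them.

Then orient reads 5′ to 3′, calculate entropy separately for each library, and compare methods over the shared first 35 positions. Draw the 10,000 logo reads at random, and process length-matched controls identically.

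Controls should run flat, close to 2 bits. Dips mark positional bias, and the logos show which bases are responsible. I'd expect the deepest dip near the start of the RNase III reads, because the enzyme has sequence and structure preferences, with heat and sonication flatter. On this criterion, favour the method that stays flattest across all three replicates.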